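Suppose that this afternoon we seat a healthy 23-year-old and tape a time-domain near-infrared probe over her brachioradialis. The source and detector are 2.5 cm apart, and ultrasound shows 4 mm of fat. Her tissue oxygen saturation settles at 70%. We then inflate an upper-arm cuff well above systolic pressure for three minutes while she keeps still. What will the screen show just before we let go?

Expect about 58%. Take a rate measured with a similar instrument on that muscle, here roughly 4 percentage points per minute, and calculate 70 − 4 × 3, assuming the slope holds. Borrowing a clinical continuous-wave rate or calculating from oxygen consumption can make the fall two to three times too steep, because reported saturation depends on the sampled volume and the algorithm. Nor should you assume that deeper sensing makes time-domain readings fall faster. The evidence covers few instruments, so check the first-minute slope on your own.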